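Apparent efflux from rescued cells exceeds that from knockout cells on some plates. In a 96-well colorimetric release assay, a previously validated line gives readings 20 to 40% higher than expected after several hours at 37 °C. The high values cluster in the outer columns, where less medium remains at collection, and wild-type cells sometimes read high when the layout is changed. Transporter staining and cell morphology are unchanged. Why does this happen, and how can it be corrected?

This is almost certainly an evaporation edge effect. Outer wells lose water fastest at 37 °C, concentrating the released compound and inflating apparent efflux. A volume loss of about 17 to 29% would explain readings 20 to 40% high. The lower volumes and the high wild-type readings after rearrangement both point to position as the cause.

To confirm it, incubate a cell-free plate containing the same volume and known analyte concentration in every well, then assay equal aliquots as usual. Higher readings around the edge show that the effect needs no cells.

For the next run:

1. Use only the inner 60 wells, and fill the perimeter with 200 µL of sterile water or PBS. If you need all 96, use plates with a fillable moat.
2. Keep the lid on in a well-humidified incubator, away from the door. A loosely covered box with wet towels helps. Adhesive film works better for short incubations in HEPES-buffered saline, but bicarbonate medium needs gas exchange.
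3. Distribute knockout, rescued and wild-type cells across positions on every plate, so genotype is never tied to a column.
4. Use 150 to 200 µL per well if sensitivity allows, and the shortest incubation that gives a reliable signal while release is still linear.
5. Include cell-free wells with known analyte to track any remaining concentration effect, and calculate release as a percentage of the total amount in medium plus lysate, using actual volumes.

If the pattern persists once volumes are even, check for uneven seeding or warming. Letting freshly seeded plates settle at room temperature for 30 to 60 minutes and prewarming the assay medium usually help.

Existing readings can be approximately corrected by multiplying concentration by the fraction of volume remaining, provided you recorded it. Normalizing to protein will not remove this error. Otherwise, compare only inner wells and repeat any plates where genotype and position were confounded before drawing conclusions about rescue.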